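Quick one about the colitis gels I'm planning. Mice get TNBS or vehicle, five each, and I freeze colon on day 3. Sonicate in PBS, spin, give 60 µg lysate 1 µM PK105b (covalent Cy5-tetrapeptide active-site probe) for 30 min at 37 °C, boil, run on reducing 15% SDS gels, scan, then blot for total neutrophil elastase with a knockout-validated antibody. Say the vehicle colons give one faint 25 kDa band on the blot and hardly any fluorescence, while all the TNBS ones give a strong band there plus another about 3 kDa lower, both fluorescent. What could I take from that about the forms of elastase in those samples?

My first thought is whether the probe could create the lower band. It adds roughly 1 to 2 kDa, which should shift elastase slightly upward, if at all. Both bands are also fluorescent, so they cannot simply be labelled and unlabelled enzyme. I'd dismiss that explanation.

I also notice that labelling without inhibitors works most cleanly on purified enzyme or simple cell lysates, whereas inflamed colon contains neutrophil, digestive and microbial proteases. An unrelated protease could comigrate, but matching both bands of a knockout-validated antibody makes that less likely. Clipping during preparation is harder to exclude, although the probe should quickly silence elastase itself. That would affect when the smaller form arose, without changing its identity.

I'd conclude that the TNBS lysates contain much more elastase, in two forms that both appear catalytically competent: the usual mature enzyme and a smaller one, probably trimmed or differently glycosylated. I wouldn't call them zymogen and active enzyme, since both label, or call the smaller one colitis-specific, since it could be below detection in the faint controls. Immunoprecipitation would confirm that both fluorescent bands are elastase. Before claiming the smaller form exists in vivo, I'd blot tissue lysed directly in hot SDS without probe.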